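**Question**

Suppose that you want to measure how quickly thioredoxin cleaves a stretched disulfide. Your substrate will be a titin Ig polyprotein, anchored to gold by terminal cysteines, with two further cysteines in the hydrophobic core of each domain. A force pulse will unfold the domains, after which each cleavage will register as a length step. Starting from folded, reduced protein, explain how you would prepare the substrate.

**Model answer**

The bonds will be cut in the open, but must first be made inside an enclosure. Wherever an agent has to pass through surrounding material, its effect can be limited by entry, whatever its potency. This is possibly why an active jasmonate hormone, sprayed on sterile plants, can fail to rescue anthers shut within their buds.

Here the surrounding material is the Ig fold, which probably excludes oxidant. Hydrogen peroxide alone leaves most core pairs unjoined even after days. Few domains would offer anything to cleave, and the scarcity of events could be blamed on a weak enzyme.

I would therefore use copper catalysis, which oxidizes most such pairs overnight. To protein free of EDTA and reductants, I would add 1 mM CuCl₂ and 0.3% peroxide, using room temperature if 4 °C proved insufficient. Treatment with 20 mM TCEP for 30–60 minutes on ice then regenerates the anchoring thiols and preserves the core disulfides. After removing the reagents by size exclusion, I would pull without enzyme to confirm that most unfolding steps are shorter than those of untreated protein.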